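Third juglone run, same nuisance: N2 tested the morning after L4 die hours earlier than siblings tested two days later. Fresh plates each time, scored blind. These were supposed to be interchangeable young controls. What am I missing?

They aren't interchangeable. On acute juglone, resistance can rise from day 1 to a peak around day 3 before declining, and day 1 adults can die even sooner than old ones. Your two groups sit at either end of that rise, so three blinded repeats suggest a real difference. The morning after L4, worms are just starting reproduction, and two days later they are larger and differ in cuticle, metabolism and stress responses. The younger ones may take up more juglone or have weaker defenses, but the cause isn't known.

Choose one age, such as 24 hours after mid-L4 at 20°C, and hold it to within a couple of hours, staging slower strains separately. If these are controls for aging, sample days 1, 3, 5, 8 and 12 and measure decline from the peak, since a day 1 baseline could hide it.

The early rise doesn't appear in every lab or assay, so confirm it in yours. If the siblings were tested on different days, also rule out the juglone, which loses potency within hours, even in fresh plates. Stagger your egg lays and test both ages together on one batch, at a fixed time after pouring. If the gap persists, it's age. If it disappears, standardize stock preparation and drying time.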